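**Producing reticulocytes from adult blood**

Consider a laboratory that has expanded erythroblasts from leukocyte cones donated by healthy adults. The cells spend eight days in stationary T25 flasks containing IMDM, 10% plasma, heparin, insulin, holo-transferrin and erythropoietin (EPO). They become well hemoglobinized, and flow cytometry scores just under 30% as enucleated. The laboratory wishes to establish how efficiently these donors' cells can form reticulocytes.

A quick report of "30% efficiency" would assign to the donors a number that depends heavily on the basal medium, and it could be about twofold too low. IMDM supplies nutrients and salts at concentrations unlike those in the circulation, and a tenth volume of plasma does not compensate. Human plasma-like medium (HPLM) typically supports both greater cell numbers and enucleation above one half by day 8. The base should therefore be examined first.

1. Prepare HPLM and IMDM, each containing 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. Less serum may sustain growth but lowers enucleation. Insulin and heparin are unnecessary, although 10% plasma, if used instead, requires 4 U/mL heparin against clotting.
2. For serum-free work, provide 10 µg/mL low-density lipoprotein, or 2.5 µM cholesterol solubilized with 0.1 mg/mL methyl-β-cyclodextrin. Yields are similar or slightly lower. Cells deprived of cholesterol decline within three days.
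3. Seed cells from three or more donors into both media at one density.
4. Renew the media on days 3 and 6. EPO is dispensable after day 3, whereas serum and transferrin must remain through day 6.
5. Collect the cells around day 8. Their number levels off between days 6 and 8, even as the enucleated percentage climbs.
6. Identify enucleated cells as CD235a-positive and DRAQ5-negative, and verify them on cytospins. Omit extruded nuclei, which measure under about 7 µm, from viable counts.
7. Select the medium and harvest day by yield, defined as viable count × enucleated fraction ÷ erythroblasts seeded.

The local comparison matters because HPLM's advantage rests on one laboratory's work, and the components responsible are unknown. Longer IMDM protocols can also achieve high enucleation. No benefit is established for expansion, immortalized lines or bioreactors, and the reticulocytes' deformability, oxygen binding and survival in vivo have yet to be tested.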